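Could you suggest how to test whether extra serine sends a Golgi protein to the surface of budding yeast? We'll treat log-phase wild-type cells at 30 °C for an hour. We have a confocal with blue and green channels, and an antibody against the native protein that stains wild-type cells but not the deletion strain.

Antibody cross-reaction is the usual worry, but your blank deletion strain answers it.

A search for surface signal does resemble experiments in which a label misleads, since an attachment can change its carrier's behaviour. A bulky tag on an adenosine receptor's tail, for instance, weakens signalling, probably by obstructing a partner. In live yeast, many mTagBFP2 fusions give unexplained, intermittent surface rings, which need confirming with GFP across independent experiments.

That problem requires a label attached while the cell is alive. Your protein is native, and the antibody arrives only after fixation.

Go ahead with ordinary immunofluorescence. Fix treated and untreated cells together, digest the walls, stain, and image at identical settings. Compare the fraction of cells with peripheral staining across your usual biological replicates.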